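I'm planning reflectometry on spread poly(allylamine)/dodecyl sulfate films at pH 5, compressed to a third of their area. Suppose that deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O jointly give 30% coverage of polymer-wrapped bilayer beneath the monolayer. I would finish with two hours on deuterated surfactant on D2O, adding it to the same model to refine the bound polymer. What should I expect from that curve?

You would be asking a single description to cover samples that might contain two different structures. A fit in that position seldom refuses. It favours one, or adjusts other parameters until the disagreement is tolerable. Geneticists meet this when a model with one population expansion is given DNA bearing two peaks of divergence: it dates the dominant peak, ignores the other, and may pass its test.

Your single description is the 30% coverage. In the last contrast, the deuterated bilayer nearly matches the water, so patches register mainly through their polymer. If they are scarcer there, the fit will probably understate bound polymer or drag down the common coverage.

So be prepared for a curve resembling a monolayer alone. With polyethylene imine, about 40% coverage in your first two contrasts can become unresolvable in the third. The mechanism is unproven, and for your polymer this is only a suspicion. Simulate from zero to beyond 30%, removing the bilayer and its underlying polymer together. Then share the monolayer and patch thicknesses, and fit the underlying surfactant and polymer fractions by contrast, allowing zero. If that clearly outperforms the tied model, report separate coverages. Otherwise, keep them tied.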